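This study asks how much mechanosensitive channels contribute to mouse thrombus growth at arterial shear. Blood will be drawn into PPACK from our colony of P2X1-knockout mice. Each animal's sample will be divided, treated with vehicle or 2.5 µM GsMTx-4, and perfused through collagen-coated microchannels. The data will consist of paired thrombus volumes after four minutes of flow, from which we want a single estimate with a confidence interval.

We will compare GsMTx-4 directly with vehicle. That comparison can exaggerate the mechanosensitive contribution in wild-type blood, where the peptide partly inhibits P2X1, a channel that supports thrombus growth. Both samples would then need 1 µM NF449 to block it. Our animals lack P2X1, so none of the lost volume can arise that way, and the antagonist is unnecessary.

For each mouse, we will calculate 100 × (1 − treated volume/vehicle volume). We will report the mean and its 95% confidence interval as the GsMTx-4-sensitive percentage in this genotype.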